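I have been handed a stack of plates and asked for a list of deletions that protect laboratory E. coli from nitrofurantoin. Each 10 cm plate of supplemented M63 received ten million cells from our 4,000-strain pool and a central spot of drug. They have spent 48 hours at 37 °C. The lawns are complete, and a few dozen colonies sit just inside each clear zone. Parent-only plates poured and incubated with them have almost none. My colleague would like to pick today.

Before agreeing, I should ask whether these plates are old enough. A finished lawn only tells me about cells that met little drug. With sulfonamides, resistant cells inside the zone can remain so inhibited that they need about a week to appear, and a two-day reading gives false negatives. I would also watch for a week if the drug or medium were unfamiliar.

This drug is nitrofurantoin, though, a well-known antibiotic outside the sulfonamide class, on the usual medium at the usual temperature. For other classes under these conditions, 48 hours is the normal endpoint, and the colonies are already here in clear excess over the controls. We can pick today.

First I will confirm coverage. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). We plated 2,500 cells per strain, and the band just inside the edge is roughly 200 mm² out of 7,850 mm². That leaves about 60 cells per strain, which is ample.

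Next I will photograph everything and record the parent-only counts, since those show the background from spontaneous mutation or fading inhibition. I will pick up to about 48 well-separated colonies per plate and identify their deletions by sequencing. A gene goes on the list only if at least two separate colonies carry it, because a lone colony could owe its survival to an unrelated mutation.

Then I will mix each candidate 1:500 with the parent, repeat the assay for the same 48 hours, and identify four colonies from within the zone. Recovering the candidate three or four times will count as strong confirmation.

My report will give the medium and incubation time, and will note that very small effects, essential genes and deletions that disrupt neighbouring genes can escape this screen.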